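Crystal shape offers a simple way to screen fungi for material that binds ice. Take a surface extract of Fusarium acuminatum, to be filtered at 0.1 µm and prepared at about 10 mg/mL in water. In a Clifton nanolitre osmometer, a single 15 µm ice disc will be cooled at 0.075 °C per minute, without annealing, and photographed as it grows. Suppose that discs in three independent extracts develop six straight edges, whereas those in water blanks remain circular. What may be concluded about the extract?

Let's draw the blank first. Just below its melting point, ice has flat basal faces, but its rim is molecularly rough and grows at about the same rate in every direction. That gives us a circular disc. If something adsorbs to particular planes around the rim and slows them, the faster directions grow out and leave the slow faces behind. With the sixfold symmetry of ice, we get a hexagon.

Could the growth conditions alone do that? Ice driven hard enough develops sixfold branches without any additive. Here, though, we have a tiny crystal cooled at only 0.075 °C per minute, and we see straight edges. The blanks stay round under the same programme, so that explanation is weak.

What about having 10 mg/mL of dissolved material, which the water lacks? If it were all small sugars or salts, we would expect a freezing-point depression of roughly 0.1 to 0.6 °C. That shifts the temperature at which the disc grows, and rejected solute can slow growth or make the rim wavy. Ordinary solutes at this level do not normally stabilise six flat faces, however. For that we need an interaction that distinguishes between crystal planes.

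We might also ask whether skipping annealing matters. Time spent near the melting point can increase the measured thermal hysteresis of slowly adsorbing molecules, so omitting it could make us underestimate activity. It would not create facets.

We may therefore conclude that the extract contains ice-binding, ice-shaping material that passes a 0.1 µm filter, most likely acting on prism faces or related planes. The screen is positive. Shape alone does not tell us which molecule is responsible, how much thermal hysteresis it produces, or whether it is also the fungus's ice nucleator.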